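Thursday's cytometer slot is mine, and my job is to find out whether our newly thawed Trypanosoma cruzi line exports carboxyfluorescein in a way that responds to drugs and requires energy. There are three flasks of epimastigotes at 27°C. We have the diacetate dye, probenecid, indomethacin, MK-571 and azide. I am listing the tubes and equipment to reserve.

The booking that matters most is a 37°C bath. Using only the culture temperature would be natural, but inhibitor effects can be several times smaller there, probably because controls export slowly. I could miss a working pump. I will duplicate everything at 27°C, both to describe insect conditions and because this line may respond differently.

For the RPMI tubes, I want vehicle, 7.5 mM probenecid, 600 µM indomethacin and 200 µM MK-571, plus neighbouring doses. Energy depletion needs an hour's head start in 40 mM azide, with those cells and their controls staying in glucose-free PBS.

I will give a million cells 5 µM dye for half an hour, set some on ice, and spin the remainder for 10 minutes at 1,000 × g. Next comes half an hour in prewarmed, dye-free medium, with transport inhibitors present at both stages, and then cold PBS.

Each temperature needs its own gates at the controls' 95th percentiles, with control positives subtracted. I will trust a shift once the iced samples exclude unequal loading and the warmed cells prove viable.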